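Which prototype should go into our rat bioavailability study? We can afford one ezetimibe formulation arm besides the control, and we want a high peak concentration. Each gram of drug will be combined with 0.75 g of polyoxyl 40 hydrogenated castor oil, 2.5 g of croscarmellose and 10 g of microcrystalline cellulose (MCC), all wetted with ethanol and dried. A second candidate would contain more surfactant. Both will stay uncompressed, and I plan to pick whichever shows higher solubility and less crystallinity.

Make a different candidate, with the MCC added after drying. Drying everything together halves early release relative to that route and is slower than merely blending the dry ingredients. Your extra surfactant will not fix it.

Your selection tests would also miss it. Given enough surfactant, either order yields mostly amorphous ezetimibe with similar solubility. If, as seems likely, drying buries the drug in a cellulose matrix, the delay lies in getting out of that matrix, which neither test measures.

Here is what to do for each gram of drug.

1. Dissolve it with the 0.75 g of surfactant in 5 mL of ethanol.
2. Work the solution into the 2.5 g of croscarmellose, with no MCC present.
3. Dry at 40 °C for 24 hours and sieve to 0.297–0.850 mm.
4. Blend in the 10 g of dry MCC. Cutting this by half gives poor flow.
5. Prepare two comparators: your original recipe, sieved to the same range, and a dry blend.
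6. Test portions containing 10 mg of drug in 500 mL of 0.05 M acetate buffer, pH 4.5, with 0.45% sodium lauryl sulfate. Use paddles at 50 rpm and 37 °C, and sample triplicates at 10 and 45 minutes.

Do this before committing animals, because results are not uniform between labs. Cannabidiol, for instance, releases faster after drying onto MCC plus silica than from its dry blend.

In rats, expect late MCC addition to lift the peak concentration by about half over drying everything together, with little gain in total exposure. Do not size the study on the assumption that doubled early release means doubled area under the curve.

Since your goal is the peak, give the arm to the powder with MCC added last, unless a comparator dissolves at least as fast.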